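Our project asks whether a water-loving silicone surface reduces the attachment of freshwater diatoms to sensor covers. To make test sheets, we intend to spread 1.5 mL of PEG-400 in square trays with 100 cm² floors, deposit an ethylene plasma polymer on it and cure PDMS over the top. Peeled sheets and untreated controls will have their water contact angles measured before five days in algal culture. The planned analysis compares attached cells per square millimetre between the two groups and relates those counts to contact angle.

The comparison is meaningful only if the coating reaches the sheets, and the proposed volume makes that unlikely. It gives 150 μm of liquid, while the skin needs about 20–30 μm and tends to fail above 50 μm. The troughs of its wrinkles extend only some 20–50 μm down and probably must touch the tray to support the PDMS. We could end up comparing bare silicone with bare silicone. The plan is amended as follows.

1. Treat each empty tray with Ar/O2 plasma so that PEG spreads, and record its weight.
2. Flood the floor with about 10 g of PEG.
3. Turn the tray so that its opening points downward at about 35°, and drain it under vacuum for 60 minutes. This also removes dissolved gas.
4. Weigh it again. Depth in micrometres equals 10,000 × m/(ρA), where m is the retained PEG in grams, ρ is 1.123 g/cm³ and A is 100 cm². PEG on the walls makes this an overestimate.
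5. Proceed only with 0.22–0.34 g retained, and alter the draining time until the trays qualify. This is the decisive check.
6. Apply argon plasma, about 200 nm of ethylene plasma polymer, and argon again.
7. Cast on skins that are matte throughout. If one is clear or partly cloudy, drain the next tray longer.
8. Cure, peel and rinse. Look for angles of 0–20° at several positions and PEG infrared bands near 2860 and 3100–3650 cm⁻¹.
9. Start the cultures promptly, because strong wetting lasts at least a week but fades over months.
10. Compare diatom counts using each independently cast sheet as one replicate. Report sheets near 115° separately as fabrication failures.

The depth guidance comes from a narrow range of equipment and may shift in square trays. Before starting cultures, we will prepare a few depths and check which give wettable sheets.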